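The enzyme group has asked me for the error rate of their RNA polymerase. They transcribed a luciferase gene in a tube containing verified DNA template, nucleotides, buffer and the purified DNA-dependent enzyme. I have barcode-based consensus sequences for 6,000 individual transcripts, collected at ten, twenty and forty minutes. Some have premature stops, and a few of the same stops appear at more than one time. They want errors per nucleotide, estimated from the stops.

Matching stops across time points would worry me in viral genomes from one host. There, a defective genome can go on being copied, probably using proteins from intact genomes, so one mutation appears in several descendants and should count once.

In this tube, however, every transcript is made from the DNA template. The transcripts have no descendants, so an error in one cannot pass to another. Separate molecules carrying the same transcription error represent separate events, and the ordinary count is right.

1. I will confirm that each barcode family represents one molecule and has enough reads for a reliable consensus.
2. I will align the molecules to the template and record every premature stop made by one base change.
3. I will count all occurrences, including matches within and between time points, to obtain N.
4. I will count the possible stop-creating substitutions in the scored region, R. With complete coverage, the total opportunity is T = 6,000 × R. Otherwise, I will sum it molecule by molecule.
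5. I will calculate μ = 3N/T. The three converts a rate for one particular substitution into a rate per nucleotide, assuming the three alternatives are equally likely.
6. I will multiply the exact Poisson limits for N by 3/T to get an interval.

Are repeats plausible at this depth? The expected number of matching pairs among n molecules is about R × n(n−1)/2 × (μ/3)². Planning values of R = 200 and μ = 0.0001 give about four pairs. A few matches are unsurprising, and merging them would discard real errors.

Barcodes do not remove reverse transcription errors, and rare template variants can escape verification, so my figure may exceed the enzyme's true rate. I will state that limit and inspect any unusually frequent stop, then report the estimate from the full count.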